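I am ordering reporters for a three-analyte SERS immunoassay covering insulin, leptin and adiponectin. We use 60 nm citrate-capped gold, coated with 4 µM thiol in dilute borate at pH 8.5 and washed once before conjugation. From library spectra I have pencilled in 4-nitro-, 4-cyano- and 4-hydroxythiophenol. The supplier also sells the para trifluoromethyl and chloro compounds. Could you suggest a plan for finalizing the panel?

A panel picked straight from library spectra would probably give you two usable tags and one tube of black sediment. Hydroxy looks suited to water, but it donates electrons, and donor-substituted thiols leave gold with too little negative charge once they displace its citrate.

Order your options by Hammett σp, favouring strongly positive values. That gives nitro (0.78), cyano (0.66), trifluoromethyl (0.54), chloro (0.23) and, far behind, hydroxy (−0.37). Keep the first two and try trifluoromethyl as the third.

Next, make each tag separately and record its spectrum. Nitro and cyano separate cleanly, but trifluoromethyl may overlap nitro around 1336 cm⁻¹. If you cannot resolve them, evaluate chloro.

Finally, take all three through your wash with a reporter-free sample. Once resuspended, each should still be red and have about the same 539 nm absorbance as that sample. Favour zeta potentials nearest the uncoated value, roughly −50 mV. Do this before conjugating, since σp is a ranking guide supported by relatively few compounds.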